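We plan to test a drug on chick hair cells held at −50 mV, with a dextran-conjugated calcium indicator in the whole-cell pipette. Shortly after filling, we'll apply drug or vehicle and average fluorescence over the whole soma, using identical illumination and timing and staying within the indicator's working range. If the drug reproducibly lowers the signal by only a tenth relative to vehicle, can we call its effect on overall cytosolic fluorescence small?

Most people would ask about bleaching, but your vehicle cells receive the same light for the same time.

A whole-cell average does invite another question, since an inert component can disguise a large change. A plant's combined disease score, for instance, understates resistance when yellowing subsides but curling persists.

That requires a separate, unresponsive source of signal. With Fluo-4 AM, the membrane-permeant ester apparently supplies one by entering organelles in the upper soma. Those stay bright when transduction stops, so users measure the lower half, which dims by about half when tip links break.

Your dextran goes straight into the cytosol and cannot cross organelle membranes during a short recording. Keep the whole-soma outline, normalise to vehicle as planned, and report a small reduction in average cytosolic fluorescence at that holding potential.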